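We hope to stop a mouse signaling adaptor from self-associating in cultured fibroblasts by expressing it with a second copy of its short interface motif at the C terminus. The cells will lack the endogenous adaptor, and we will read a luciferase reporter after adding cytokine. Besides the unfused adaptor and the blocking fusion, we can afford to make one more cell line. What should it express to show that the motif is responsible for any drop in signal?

A tethered motif can go on inhibiting even when it carries a mutation that destroys the natural interface. The F404D tail does so in full-length uncleavable caspase-9, blocking it entirely on Apaf-1 apoptosomes, whereas a scrambled tail leaves the purified enzyme working normally. The mutant's effect is established with purified components and lysates. Its reach into living cells or other proteins remains open, so treat a scramble as the best first choice and verify it.

For your third line, reorder the residues of the native motif while keeping its composition, linker and position. Choosing a point mutant would risk a low reporter signal that you might wrongly blame on fusion itself.

Match adaptor protein levels across the three lines, then stimulate them in parallel with the same cytokine dose in the same medium. The native tail should lower the signal, and the scrambled line should respond like the unfused line. Redo this comparison if you change the adaptor form, stimulus or medium. Spend your remaining line on the scramble.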